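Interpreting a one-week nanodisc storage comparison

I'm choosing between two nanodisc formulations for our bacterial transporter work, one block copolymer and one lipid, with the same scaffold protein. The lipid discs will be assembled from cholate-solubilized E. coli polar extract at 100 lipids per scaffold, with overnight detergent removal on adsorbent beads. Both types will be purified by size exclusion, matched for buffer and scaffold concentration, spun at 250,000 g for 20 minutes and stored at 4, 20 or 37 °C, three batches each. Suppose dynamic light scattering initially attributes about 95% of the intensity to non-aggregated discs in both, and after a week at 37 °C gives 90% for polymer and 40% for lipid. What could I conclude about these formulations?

Let's begin with what is matched. We have the same scaffold, buffer and scaffold concentration, and both preparations start at about 95% after size exclusion and a hard spin. A large change in only one therefore points to different behaviour during storage.

Could E. coli extract be an unusually weak comparator? It is rich in phosphatidylethanolamine and contains unsaturated chains, so its discs may age differently from synthetic phosphatidylcholine discs. That would matter if we claimed that polymer beats every lipid. But we are choosing between these two formulations, and the extract is a sensible option for a bacterial transporter. Any instability it causes is part of what we want to measure.

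Next, we should consider what intensity means. Scattering per unit mass rises roughly with diameter cubed for small compact particles, so aggregates three times wider scatter roughly 27 times more. A few percent of the material, or less with larger aggregates, could supply 60% of the signal. That limits what we can say about losses, although reversing the ranking would need very different aggregate sizes or unnoticed settling in the polymer samples. Neither is suggested by their nearly unchanged distribution.

We can conclude that the polymer discs resist aggregation better than these E. coli lipid discs over a week at 37 °C, making them the better choice on that criterion. We cannot say that 60% of the lipid discs were lost, which needs size-exclusion recovery. We should judge cooler storage from its own samples and check transporter activity before committing.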